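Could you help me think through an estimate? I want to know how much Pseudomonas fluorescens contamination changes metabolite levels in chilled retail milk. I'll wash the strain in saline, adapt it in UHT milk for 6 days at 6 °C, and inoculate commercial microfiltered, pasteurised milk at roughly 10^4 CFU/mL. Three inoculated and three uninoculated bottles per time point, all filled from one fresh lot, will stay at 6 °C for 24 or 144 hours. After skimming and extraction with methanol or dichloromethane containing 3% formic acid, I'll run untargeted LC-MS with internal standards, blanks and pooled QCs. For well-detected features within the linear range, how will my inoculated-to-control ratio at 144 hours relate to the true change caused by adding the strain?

Your control milk is not sterile, so its resident microbes could in principle grow over six days. What matters is whether they reach the roughly 10^6 to 10^7 CFU/mL at which bacteria usually begin to alter bulk milk chemistry appreciably.

That is unlikely in a fresh, microfiltered, pasteurised lot. The combined treatment typically leaves very few organisms, mostly ones that grow slowly in the cold, which is why this milk keeps for weeks. Your strain starts at 10^4 CFU/mL and is already adapted to milk at 6 °C. With a rough doubling time of 6–10 hours, it should reach around 10^8 CFU/mL or more by 144 hours, leaving the residents orders of magnitude behind. Both sets of bottles also share the same starting flora, native enzymes and storage time, so ordinary ageing is already represented in the denominator. Washing and diluting the inoculum makes carryover negligible.

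For well-detected features in the linear range, your 144-hour ratio should therefore be a good estimate of the true fold change caused by adding the strain, with no meaningful bias from the resident flora. A measured fivefold increase means approximately five times the level that the same milk would have had without inoculation. Calculate it from internal-standard-normalised intensities against the 144-hour controls, and report a confidence interval on the log scale using the three bottles per group as replicates.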